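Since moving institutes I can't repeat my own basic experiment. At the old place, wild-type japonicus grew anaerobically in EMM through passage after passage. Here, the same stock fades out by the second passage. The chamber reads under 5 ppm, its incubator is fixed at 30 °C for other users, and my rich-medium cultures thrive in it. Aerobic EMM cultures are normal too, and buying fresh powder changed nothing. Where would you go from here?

I'd pilot another medium alongside EMM. Japonicus can grow well anaerobically in EMM at 37 °C, but results differ between labs for unknown reasons. Temperature is only one candidate. Your controls point to a medium-specific failure, with reserves made in air carrying the first passage.

Use YES or, for a defined medium, YNB without amino acids plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/L adenine and 75 mg/L each of uracil, histidine and leucine, even for prototrophs. Neither needs added lipids.

If you need EMM, ask the old lab for their gas mix, oxygen readings and actual temperature. Less CO2 here could limit amino acid and nucleotide synthesis, or trace oxygen there could have allowed some lipid synthesis.

Then split one washed preculture, start at OD600 0.05 and run three passages. In the chamber, compare plain EMM at 30 °C and 37 °C (use a heating block), EMM with Tween 80 (420 mg/L), Tween plus ergosterol (10 mg/L), and EMM made with water from another source. Alongside, run plain EMM in a jar with a CO2-generating anaerobic sachet.

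Rescue by lipids could mean that you previously had trace oxygen or lipid contamination, though japonicus normally needs no sterols. Rescue in the jar alone suggests CO2, but jars also start with oxygen, so confirm using a mix containing 5 to 10% CO2.

Should nothing help, 0.1% yeast extract may keep EMM working while you test amino acids, bases and vitamins as separate pools.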